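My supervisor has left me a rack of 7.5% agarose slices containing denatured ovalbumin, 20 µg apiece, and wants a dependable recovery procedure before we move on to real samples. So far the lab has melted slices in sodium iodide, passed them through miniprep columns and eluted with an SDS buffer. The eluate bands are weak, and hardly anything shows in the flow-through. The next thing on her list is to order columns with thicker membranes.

I doubt that more membrane will help. With so little passing through, binding looks fine, and the ovalbumin is probably stuck on the silica. It may be oxidizing into aggregates during melting. I need about 1% fresh β-mercaptoethanol present before heating, since supplying reductant just at elution leaves recovery poor.

Per volume of gel, I'll use 10 volumes of 7.5 M NaI and 4 of 3.75 M NaCl, for 5 M and 1 M final. That puts agarose at 0.5%, below the 0.8% limit. I'll add the thiol and set the pH slightly below 5, a modest aid for smaller proteins later on. After heating just enough to dissolve the gel, I'll load in portions, rinse with absolute ethanol and elute in 0.1% SDS, 20 mM Tris, pH 8.

How much the thiol helps is not firmly established, so I'll process matched slices with and without it and quantify every fraction against diluted input, desalting the flow-through first. I expect a stronger eluate with little change in the flow-through.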